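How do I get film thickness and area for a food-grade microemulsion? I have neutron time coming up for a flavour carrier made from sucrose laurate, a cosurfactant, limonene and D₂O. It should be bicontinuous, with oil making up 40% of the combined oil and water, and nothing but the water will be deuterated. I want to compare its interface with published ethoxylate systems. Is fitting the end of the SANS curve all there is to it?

I would make the peak your main evidence, because your surfactant has a bulky sugar headgroup full of hydrogen. With di-rhamnolipid, which has that feature too, even convincing Porod fits return roughness of half the ethoxylate norm or less, and areas about 10–50% too large for the domain size by conventional geometry. Someone judging only by fit quality would announce a remarkably sharp film without adequate grounds.

That behaviour is known for technical-grade di-rhamnolipid with isopropyl myristate and alkanediols, at equal oil and water volumes and 35 °C. Whether it carries over to your surfactant, oil and mixing ratio isn't established, so don't count on being exempt. Work through it this way.

1. Fit the correlation peak by itself using Teubner–Strey. Record the correlation length ξ and the period d, remembering that a domain measures d/2. If your sample scatters strongly, correct for multiple scattering, which pulls ξ down.

2. Remove the background and fit I = Kq⁻⁴exp(−q²t²) to the tail. Here t describes interfacial roughness. Get the area per volume from S/V = πφ(1−φ)K/Q, using the scattering invariant Q and your oil fraction φ = 0.4.

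3. Graph q⁴exp(q²t²)I versus q and see whether it levels off beyond the peak. In salt-free di-rhamnolipid at pH 8, a broad shoulder takes the place of that flat stretch altogether.

4. Set your S/V beside 14φ(1−φ)/d, which for you is about 3.4/d. If yours is higher by more than the fit and background uncertainties allow, you have the same discrepancy. This is a rough estimate based on ethoxylates, so it won't settle which number is correct.

5. As a first response, write "apparent" next to t and S/V, even with a plateau. If a shoulder runs across the high-q range, publish neither.

For your comparison with the ethoxylate literature, use d and ξ.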